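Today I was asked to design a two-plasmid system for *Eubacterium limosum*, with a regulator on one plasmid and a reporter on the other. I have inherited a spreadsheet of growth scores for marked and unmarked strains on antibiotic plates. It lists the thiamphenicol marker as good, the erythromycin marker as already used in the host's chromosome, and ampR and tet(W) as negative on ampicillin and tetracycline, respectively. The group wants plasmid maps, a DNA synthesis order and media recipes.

The ampR entry rests entirely on ampicillin agar, with no carbenicillin column and nothing in broth. My maps and recipes all depend on the second marker, and copying that negative could make me design around a gene that works. In this organism, ampR can select on carbenicillin even when ampicillin plates show nothing.

Before ordering, I will compare a control with a strain expressing ampR strongly from the thiamphenicol plasmid. They will share carbenicillin plates at 5, 10, 15, 20, 25 and 35 µg/ml. I expect only the marked strain to grow at roughly 15–25, so threefold steps or a routine 100 would mislead me. That range is only loosely established, and I need our own numbers.

The reporter assays will run in liquid, so I will also titrate both β-lactams in broth from 0.5 µg/ml. Then I will check the plate dose with fresh transformants, a no-DNA control and plasmid PCR.

If ampR still fails, I will try tet(M), since tet(W) failing does not rule out tetracycline. The order can wait until one selection holds.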